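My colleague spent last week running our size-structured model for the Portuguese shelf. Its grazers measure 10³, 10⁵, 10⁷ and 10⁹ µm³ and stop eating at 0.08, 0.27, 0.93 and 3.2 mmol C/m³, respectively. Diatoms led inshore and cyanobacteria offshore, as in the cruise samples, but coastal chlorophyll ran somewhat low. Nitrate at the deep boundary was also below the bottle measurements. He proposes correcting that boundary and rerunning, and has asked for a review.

His proposal is sound. The grazing refuge would need attention first if grazers of every size stopped feeding at the same food concentration. That arrangement can shelter tiny phytoplankton so well that they dominate upwelled water and leave diatoms scarcest, even when chlorophyll looks acceptable.

His settings rule that out. The stopping concentrations already climb with body volume, and they closely follow T = 0.012·V^0.27 mmol C/m³ for V in µm³. His smallest grazers can keep cropping cyanobacteria while his largest leave room for diatoms to accumulate. The agreement with the cruise composition gives no further reason to reopen the feeding formulation.

He should proceed with the ordinary correction. Too little nitrate in the source water is a measured input error and a straightforward explanation for low coastal biomass. He can replace the boundary profile with one based on the bottles, leave the biological parameters alone and repeat the spin-up. He should then compare surface nitrate, chlorophyll and group biomass with the cruise data, and accept the run if the shortfall narrows while the community pattern holds.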